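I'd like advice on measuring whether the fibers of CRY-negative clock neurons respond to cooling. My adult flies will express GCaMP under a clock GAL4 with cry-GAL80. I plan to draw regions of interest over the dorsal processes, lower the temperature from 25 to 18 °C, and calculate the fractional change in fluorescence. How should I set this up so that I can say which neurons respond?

Establish who owns those processes before recording. In at least one such combination, CRY-positive DN1as and s-LNvs remain labeled, and both project dorsally, so your regions could mix their calcium signals with your targets'. Consider every cell type in the driver a possible source until counterstaining clears it. Using a bright, non-stochastic reporter and unchanged settings, count PER- and PDF-identified cells in some ten brains with GAL80 and ten without. If any unwanted group is detectable, treat fiber identities as tentative, and name a responding cell type only after an independent, narrower driver confirms its branch and response.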